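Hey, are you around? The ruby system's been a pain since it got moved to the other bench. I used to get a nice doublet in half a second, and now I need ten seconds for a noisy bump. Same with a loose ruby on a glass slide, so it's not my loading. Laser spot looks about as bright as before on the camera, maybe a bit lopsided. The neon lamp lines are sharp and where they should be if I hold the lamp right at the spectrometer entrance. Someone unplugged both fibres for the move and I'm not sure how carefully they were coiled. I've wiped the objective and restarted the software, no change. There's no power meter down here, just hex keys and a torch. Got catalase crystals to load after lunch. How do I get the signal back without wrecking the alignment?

My bet is the collection fibre, either badly seated, dirty or cracked. Your neon test clears the spectrometer but bypasses that fibre, and the bright spot suggests the laser is getting through. Leave the hex keys for now, and use the loose ruby to retest after each step.

1. With the laser off, check that the two fibres weren't swapped, since their cores may differ. Undo any tight coils and reseat every end. On FC connectors, the key must sit in its slot, because the nut can feel tight with the tip still standing back.
2. With the laser off again, inspect the tips by torchlight. Clean them with lens tissue and isopropanol if you can borrow some.
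3. Unplug the collection fibre, shine the torch into one end and point the other at paper. Little light, or flicker on gentle flexing, suggests a break. Then reconnect the spectrometer end and hold the neon at the free end. Strong lines point to trouble at the microscope, though swapping in a spare with the same core and connectors is the surest test.
4. If the fibre passes, the laser and collection spots probably no longer overlap, which could fit the lopsided spot. Focus on the slide, mark the laser position on screen and switch the laser off. Shine the torch backwards through the collection fibre from its spectrometer end, and that spot should land on your mark. If you can't see it, move the ruby around under the laser. A stronger signal off centre suggests the same fault.
5. Only if they're offset, photograph the collection mount and adjust one screw at a time, an eighth of a turn at most, noting each move. Leave the laser optics alone.

If it's still weak after lunch, load the catalase anyway with a larger ruby and keep it just sealed. Try 30 to 60 seconds with dark subtraction, and pressurize once repeat readings agree. An error of 0.01 nm is about 27 MPa.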